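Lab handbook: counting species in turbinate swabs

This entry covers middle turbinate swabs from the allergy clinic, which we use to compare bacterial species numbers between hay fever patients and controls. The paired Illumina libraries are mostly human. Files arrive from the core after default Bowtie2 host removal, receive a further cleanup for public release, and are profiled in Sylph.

1. Save the delivered files securely, because a second, stricter pass can still remove roughly two-thirds of detected species.
2. Filter against T2T-CHM13 using default settings and, separately, unpaired `--very-sensitive-local`. Profile intact pairs identically, so that only stringency differs.
3. Record 1 − (sensitive count / default count) per swab. Count directly, because viral simulations and Bray-Curtis distances can look fine while rare species disappear.
4. Report the patient comparison under both filters, because either count could be wrong and the conclusion may depend on the choice.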